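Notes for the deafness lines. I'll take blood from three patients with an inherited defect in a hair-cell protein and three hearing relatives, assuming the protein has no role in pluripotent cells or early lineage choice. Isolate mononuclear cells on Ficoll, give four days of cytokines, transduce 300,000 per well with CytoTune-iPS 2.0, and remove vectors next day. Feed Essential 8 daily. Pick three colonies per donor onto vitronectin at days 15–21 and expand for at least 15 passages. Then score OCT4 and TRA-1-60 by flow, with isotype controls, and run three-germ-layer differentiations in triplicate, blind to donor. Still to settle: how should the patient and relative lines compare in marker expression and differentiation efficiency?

I'll follow the cells and their genomes from the blood onward. Ficoll leaves most red cells and granulocytes behind, cytokines favour some mononuclear subsets, and reprogramming selects a small minority of those. The inherited variant passes through each step, but with no role for the protein in pluripotency, I have no reason to expect those filters to treat patients and relatives differently.

Picking then narrows each line to roughly one founder, and 15 passages give a chromosome abnormality time to spread. Gains of 20q or 12p, for example, can alter differentiation while leaving pluripotency markers high. To create a group difference, though, such changes would have to affect several of the nine lines on one side and largely spare the other. With non-integrating vectors and shared culture conditions, an occasional odd clone is much likelier. I'd karyotype the banked lines, but this doesn't shift my prediction.

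At the cytometer, I ask where the OCT4 came from, since lingering Sendai vector could supply it and an isotype control wouldn't tell me. Changing the medium removes only extracellular vector. However, the intracellular vector is usually lost or greatly diluted by passage 15, and it doesn't encode TRA-1-60. A Sendai RT-PCR would identify any stragglers. The cells then become early ectoderm, mesoderm and endoderm, stopping well short of the hair cells in which the defect matters.

I therefore expect patient and relative lines to be comparable. Good lines in both groups should be roughly 90% or more positive for OCT4 and TRA-1-60 and form all three germ layers with overlapping efficiencies. Individual clones and donors will vary, especially in differentiation, but that variation should not track deafness.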